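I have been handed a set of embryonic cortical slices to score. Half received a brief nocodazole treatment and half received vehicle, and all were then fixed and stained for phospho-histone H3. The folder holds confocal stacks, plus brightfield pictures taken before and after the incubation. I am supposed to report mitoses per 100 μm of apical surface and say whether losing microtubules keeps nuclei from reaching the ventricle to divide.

First I must measure how much the apical surface lengthened. Without microtubules, progenitors shorten, the wall thins and endfeet spread. A surface 1.2–1.3 times longer loses about a fifth of its mitotic density with every mitosis still present, so raw numbers could fake a migration defect.

I will trace the curved apical edge between the same landmarks in each pair of brightfield pictures. The treated after/before ratio, divided by the vehicle ratio, gives the expansion factor s. For each treated slice I then need:

Corrected density = s × 100 × count / traced length in μm.

Labs disagree about this spreading, so I should use my own s and confirm that our walls thinned. En face endfoot areas would also tell me whether the tissue spread equally across the section plane. If so, fixed-thickness sections need s², which could flip the answer.

I will report raw density, s and corrected density, with the uncertainty in s carried through. Any remaining deficit would fit impaired migration, but nocodazole also delays mitotic exit, so counting blocked arrivals would take live tracking.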